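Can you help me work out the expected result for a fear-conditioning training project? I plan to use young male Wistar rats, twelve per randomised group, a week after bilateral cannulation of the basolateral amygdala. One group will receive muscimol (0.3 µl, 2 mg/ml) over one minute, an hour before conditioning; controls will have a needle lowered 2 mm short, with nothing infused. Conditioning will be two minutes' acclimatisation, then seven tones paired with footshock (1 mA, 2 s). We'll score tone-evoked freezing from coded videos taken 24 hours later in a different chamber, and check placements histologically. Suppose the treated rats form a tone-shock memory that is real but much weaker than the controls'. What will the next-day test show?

If this experiment misled despite correct placements and coded scoring, the likeliest hidden step would be the conversion of memory strength into freezing. Seven 1 mA shocks are strong training, and freezing saturates, so two different memories could produce similar scores. For that to happen here, however, even the much weaker memory would have to drive near-maximal freezing. A ceiling could conceal a modest deficit, but it is unlikely to conceal a large one. The dose, 0.6 µg per infusion, is substantial, and its action should comfortably span training an hour later.

Histology also cannot show whether muscimol altered movement or exploration during conditioning. To explain the result, that change would have to prevent rats from experiencing the pairings or persist into the test. Tones and inescapable footshocks reach a rat whether or not it explores, and the acute drug effect should have largely worn off by 24 hours. Altered activity could distort freezing during training, but that is not the outcome being scored.

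Finally, the shallow, dry sham does not match needle entry or fluid delivery into the amygdala. Damage would have to be substantial and bilateral to mimic inactivation, which is unlikely with 0.3 µl and should be visible in sections. Vehicle infused at full depth would make attribution to muscimol cleaner, but would not change the predicted direction.

The next-day test should therefore show strong tone-evoked freezing in controls and clearly less in muscimol-treated rats, with the treated group still freezing somewhat more during tones than before them. As a rough illustration, controls might freeze for 60 to 80% of tone time and treated rats for 20 to 40%. Scoring the pre-tone period from the same videos will help reveal that residual response. The appropriate reading is impaired but not abolished fear learning, without treating the freezing ratio as a ratio of memory strengths.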